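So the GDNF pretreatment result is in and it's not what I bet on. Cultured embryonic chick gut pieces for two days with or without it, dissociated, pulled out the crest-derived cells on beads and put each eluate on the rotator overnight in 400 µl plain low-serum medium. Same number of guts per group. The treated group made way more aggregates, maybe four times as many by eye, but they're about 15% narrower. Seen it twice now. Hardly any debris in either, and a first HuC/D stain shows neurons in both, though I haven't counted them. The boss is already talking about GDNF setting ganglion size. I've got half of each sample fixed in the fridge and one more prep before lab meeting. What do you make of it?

My bet is that you put more cells into the treated tubes. GDNF expands enteric crest-derived cells, so equal gut numbers won't give equal yields, and crowded suspensions of these cells tend to make smaller, far more numerous aggregates. Possibly more clusters start at once, use up the free cells and then fuse poorly. Aggregates 15% narrower have about 60% of the volume, so four times as many means roughly 2.5 times the material. Density alone could explain both changes.

GDNF could also have shifted the proportion of neurons or, less likely, changed adhesion directly. Here's how I'd separate those:

1. Use the fixed halves to count aggregates, measure diameters and estimate total cells with DAPI. Score the HuC/D fraction too, adding Sox10 if you can. Nuclei per aggregate will show whether narrower means fewer cells or tighter packing.
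2. In the last prep, count live cells in each eluate and seed both at about 0.3 million per ml (120,000 in 400 µl), where counting errors should barely affect size. Use replicate tubes.
3. Use spare treated cells at two and three times that density, and at their usual density if higher, to see whether crowding alone recreates the result. The threshold for your cells is uncertain, so prioritise the densest. Measure everything blind.

If the difference disappears at matched density, it was yield. If it persists, composition or adhesion is worth chasing. For lab meeting, I'd say pretreatment gives more, slightly smaller aggregates when cell input isn't matched, and show the density test as one experiment. A claim about ganglion size needs measurements in intact gut.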